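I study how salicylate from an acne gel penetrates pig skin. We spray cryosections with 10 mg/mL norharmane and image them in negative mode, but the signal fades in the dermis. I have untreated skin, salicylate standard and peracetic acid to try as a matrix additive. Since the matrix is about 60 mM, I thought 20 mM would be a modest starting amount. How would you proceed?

Start much lower, because suppression sets in long before the oxidant matches the matrix's molarity. The benefit lies in a narrow band around 5 mM. At 1 mM little happens, and at 10 mM you are better off without it. Broad dilution steps can miss that band.

Dry equal droplets of 1 mM salicylate on untreated dermis, three per condition. Coat with matrix containing 0, 2, 3.5, 5 or 7 mM peracetic acid, holding spray settings constant. Calculate gain as mean m/z 137.02 intensity divided by the additive-free mean. Avoid internal-standard ratios here, since they cancel shared enhancement.

Next, examine the crystals with a polarizing or electron microscope. Strong signal goes with a fine, regular layer, while excess oxidant leaves it coarse and patchy. Look on the skin itself, as glass gives different crystals. Accept an even coating with a gain beyond replicate variation, and take the lower of two equal performers.

This guidance comes from one laboratory and other tissues. Before measuring penetration, confirm the 93.03 fragment, blank untreated skin and no smearing in treated sections.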